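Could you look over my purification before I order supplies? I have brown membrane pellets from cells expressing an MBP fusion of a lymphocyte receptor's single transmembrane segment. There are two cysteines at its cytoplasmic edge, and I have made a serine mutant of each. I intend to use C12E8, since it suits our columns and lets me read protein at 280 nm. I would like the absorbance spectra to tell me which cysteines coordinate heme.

Start with fresh Triton X-100, at 1% to solubilize and 0.1% afterward, and assay protein separately. Purify half the wild-type membranes in C12E8 for comparison before assigning anything. A convenient detergent can cost the iron a ligand while heme stays bound, hiding your mutations' effects. Scan against matching buffers, looking for the two-thiolate peaks near 370 and 450 nm. If only one detergent preserves them, use it for wild type and mutants together, and report both outcomes. Support for Triton is slim, so let your own comparison decide.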